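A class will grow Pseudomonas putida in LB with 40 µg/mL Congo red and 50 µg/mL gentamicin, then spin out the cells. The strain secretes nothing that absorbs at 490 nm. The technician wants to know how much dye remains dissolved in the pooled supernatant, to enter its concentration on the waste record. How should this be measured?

Bacterial pigment would be the usual concern, but this strain releases none that absorbs at the dye's wavelength. More interesting is that dye can leave the liquid by several routes. Whenever a combined total is attributed to one route, that route is exaggerated. Thus protein recovered with crosslinked RNA overstates RNA binding, because free protein travels with it.

Gentamicin can precipitate Congo red, which is why it must be left out of dye cultures and controls when missing dye is read as polysaccharide. Precipitation may well occur here. However, the error requires someone to assign the loss a cause, and the technician only asks what remains. Bound dye and precipitated dye are equally absent from the liquid.

Ordinary absorbance therefore serves, with the medium unchanged. Centrifuge at 14,000 × g for five minutes, read at 490 nm against LB, and convert using Congo red standards in plain LB.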